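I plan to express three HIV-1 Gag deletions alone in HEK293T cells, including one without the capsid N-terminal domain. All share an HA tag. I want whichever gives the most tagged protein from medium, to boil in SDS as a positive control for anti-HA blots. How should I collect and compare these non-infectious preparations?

Unequal antibody recognition would be the usual concern, but the common tag takes care of that.

Harvesting by sedimentation does lump different materials together, which misleads when the total is credited to just one. Gag lacking that domain can give a strong pellet band without recognisable particles, probably by leaving on membrane fragments. A claim that the domain is dispensable for assembly would therefore need electron microscopy.

You, however, will boil everything in SDS. Gag from fragments and Gag from particles become the same denatured protein, so shedding cannot spoil your choice.

Collect equal volumes of medium at about 48 hours, filter, and pellet through sucrose. Resuspend identically, blot equal portions at an unsaturated exposure, and take the construct with the strongest intact band.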